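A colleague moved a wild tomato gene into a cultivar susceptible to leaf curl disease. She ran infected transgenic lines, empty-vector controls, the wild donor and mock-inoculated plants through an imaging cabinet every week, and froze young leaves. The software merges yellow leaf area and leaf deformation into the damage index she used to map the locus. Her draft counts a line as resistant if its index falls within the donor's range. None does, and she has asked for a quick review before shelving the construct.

The draft cannot yet rule this gene out. One gene may supply only part of the donor's protection, cutting virus tenfold or more and keeping leaves green while they still deform. Deformation then holds the index high, however precise the camera is.

Export yellow area and deformation as separate measurements for every plant and date, each relative to mocks of the same line. Drop the donor cutoff. Compare each line with the empty-vector plants by a Mann–Whitney test for each trait, correcting for multiple comparisons. Then run viral qPCR on the frozen leaves, divide control load by line load, and see which trait follows that fold reduction.

Independent lines that reproducibly have less virus and improve in at least one trait are resistant, and any lasting deformation makes the protection incomplete. Better appearance with unchanged load suggests tolerance.

Evidence for symptoms separating this way is narrow, so let her images show which trait responds, if either does. She should name that trait before repeating the experiment.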